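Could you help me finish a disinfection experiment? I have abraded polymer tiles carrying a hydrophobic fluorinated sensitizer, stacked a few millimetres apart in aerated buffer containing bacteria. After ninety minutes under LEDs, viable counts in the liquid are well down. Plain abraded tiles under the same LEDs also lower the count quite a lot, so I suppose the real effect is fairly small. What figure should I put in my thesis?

Hold off on deducting the plain-tile loss. Your coating replaces the surface that cells touch, and a hydrophobic fluorinated layer can almost stop the adhesion seen on rough polymer. Deducting that loss would then hide real killing.

Run coated and plain tiles, both lit and dark, at least three times each. Keep roughness, stacking, aeration, temperature and sampling times alike. Convert each run to L = log10(initial count / final count). Assuming independent losses, your figure is [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)]. The second bracket removes damage from light or heat.

If that bracket and the coated dark loss are both near zero, claim essentially the full reduction and list the plain-tile loss separately. Reduced adhesion has only been shown for one strain and coating, so let your dark run decide. If it shows substantial loss, or you need to exclude light-induced attachment, recover and plate attached cells and compare total survivors.

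Finally, check for leaching by soaking coated tiles in buffer and illuminating that buffer with uric acid, a singlet oxygen probe.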